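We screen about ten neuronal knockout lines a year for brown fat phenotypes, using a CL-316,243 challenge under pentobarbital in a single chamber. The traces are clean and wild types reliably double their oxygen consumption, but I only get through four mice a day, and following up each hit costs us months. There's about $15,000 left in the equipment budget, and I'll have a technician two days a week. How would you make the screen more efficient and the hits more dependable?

I'd move to awake mice in parallel chambers and add a cold challenge. Pentobarbital can give false hits in lines with widespread sympathetic loss, probably because their heart and lungs can't meet brown fat's oxygen demand under anesthesia. CL also bypasses the nerves, so it can miss the defects you want.

1. Spend roughly $10,000 to $12,000 on expanding to four chambers with flow control and a multiplexer on your existing analyzer, and the rest on a temperature cabinet. Get quotes first, as you may need used equipment.
2. Have the technician run two batches daily, giving 16 tests a week. Habituate beforehand, settle mice for about 90 minutes at 30 °C, and inject saline to measure the handling response. Once that subsides, give CL at 1 mg/kg s.c. and record for 90 minutes, comparing quiet periods after the injection spike.
3. Start with 8 to 10 mice per genotype, using littermates, blinded and balanced across sex, chamber and time. Analyze the absolute VO2 rise with body mass as a covariate.
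4. On another day, step down to about 10 °C and check core temperature. A poor cold response with normal CL suggests neural drive or shivering.
5. Before any long follow-up, require an independent cohort with saline controls, plus UCP1 per depot, TH staining and CL-stimulated respiration in isolated brown adipocytes. Normal tissue results point to a cause outside brown fat.

Pilot wild types first to size the groups, since awake traces are noisier. If activity swamps the signal, run four anesthetized mice at once and confirm every hit awake.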